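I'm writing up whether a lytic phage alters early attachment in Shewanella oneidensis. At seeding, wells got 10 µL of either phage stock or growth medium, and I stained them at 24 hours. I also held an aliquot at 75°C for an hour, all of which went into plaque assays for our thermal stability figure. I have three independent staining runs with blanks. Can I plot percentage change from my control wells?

Yes, go ahead. Trouble arises when heated stock serves as the biofilm reference, because it can boost attachment, masking stimulation and overstating clearance. Your heated aliquot went only into plaque assays, and your reference wells got a matching volume of medium.

Subtract blanks, compute 100 × (phage − control) / control from each run's means, and plot the three values with their average as the stock's effect.

Reports on heated stock disagree. Should you ever add it to these plates, test it as its own treatment against the medium wells.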